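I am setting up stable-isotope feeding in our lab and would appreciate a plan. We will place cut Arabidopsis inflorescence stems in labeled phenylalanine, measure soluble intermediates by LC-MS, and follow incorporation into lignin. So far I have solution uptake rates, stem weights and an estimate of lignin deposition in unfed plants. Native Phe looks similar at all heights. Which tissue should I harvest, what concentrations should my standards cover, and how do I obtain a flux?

Build the experiment around the basal 2 cm, and expect roughly 20–30 times less free label above it. The lignifying base meets the feed first and probably captures Phe from the xylem. Uniform native pools and brisk uptake do not show that labeling is even.

Uptake rate × time × feed concentration is only a ceiling. Subtracting your unfed lignification rate and assigning the remainder to free Phe can overestimate the upper pool a hundredfold. Feeding appears to speed consumption, and much of the label goes to places that have not been traced.

1. Cut stems under water, retain the cauline leaves, and feed in Murashige and Skoog medium. A reasonable start is 0.3 mM for six hours. Rinse harvested pieces to remove surface label.
2. Run a pilot on consecutive 2 cm segments, measuring labeled and unlabeled pools. Assay leaves, flowers and siliques separately, since stems may not predict them.
3. Center upper-stem standards near one-twentieth of the basal labeled concentration. If the base reads 70 nmol/g, center near 4 and span about 0.2–100. Adjust with a pilot extract, and cover unlabeled Phe at tens of nmol/g.
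4. Pool about ten basal segments per replicate for flux. Whole stems dilute the signal and mix labeling states.
5. Harvest a time course, tracking pool sizes and enrichment, which is labeled/(labeled + unlabeled). Pools can keep growing after enrichment levels off.
6. Fit the slope of labeled lignin against time. Cleavage assays release only some subunits, so multiply by your own ratio of total lignin to released monomers.
7. Compare feed doses before calling the flux native, since 1 mM may raise lignification and shift monomer ratios.

Basal capture is an inference, and the gradient is known only under narrow conditions. Repeat the pilot whenever you change the precursor, dose, duration, plant age or genotype.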